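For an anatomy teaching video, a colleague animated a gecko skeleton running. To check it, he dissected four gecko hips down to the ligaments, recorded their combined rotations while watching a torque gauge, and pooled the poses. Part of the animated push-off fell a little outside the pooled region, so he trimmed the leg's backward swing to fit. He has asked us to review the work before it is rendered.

These recordings arise when someone eases a tiny joint outward and stops before damaging it. They show how far four particular hips were pushed, and a running gecko may go further. In delicate joints, real gaits can overshoot by something like 20°, with specimens differing by tens of degrees. The trimming may therefore have removed correct movement, although evidence is scarce and those sizes may not transfer to geckos.

Above all, he should compare both versions with a complete stride from live geckos, preferably in biplanar X-ray footage.

Until then, he should separate the specimens, note all three angles at each extreme, and review coverage and torque around push-off. The gap between animated rotation matrix A and the closest measured matrix B is arccos((trace(AᵀB) − 1)/2). He should compare it with each hip's reach beyond the other three, remembering that uniformly timid loading would go unnoticed.

If those distances are similar, the original swing remains possible but unverified. These data justify trimming only if it greatly exceeds credible variation, dislocates the hip, or drives bone through bone.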